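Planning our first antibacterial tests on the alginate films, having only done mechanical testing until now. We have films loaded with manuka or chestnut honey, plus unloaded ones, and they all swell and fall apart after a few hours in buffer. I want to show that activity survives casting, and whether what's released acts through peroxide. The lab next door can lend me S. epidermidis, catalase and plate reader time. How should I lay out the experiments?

I would dissolve the films and test the extracts in a broth microdilution assay, with and without catalase, against the honey they were cast from. Their falling apart helps here, although it would make inhibition zones hard to interpret.

Weigh pieces of film and calculate their honey content from the recipe and dry mass. Extract in sterile PBS for a fixed time, say three hours, aiming for 30 to 40% w/v honey equivalent, or as high as viscosity allows. Spin out the debris and use immediately.

Compare these at matched honey and alginate concentrations:

- Loaded film extracts show the activity after casting.
- Unloaded film extract reveals any effect of alginate, plasticiser or crosslinker.
- Unloaded extract plus the original honey is your benchmark for full recovery.
- Unloaded extract plus a matching glucose and fructose syrup shows the osmotic contribution.

Make twofold dilutions in Mueller-Hinton broth for a pilot, then use closer steps around the endpoint. Inoculate at about 5 × 10^5 CFU/mL, in 200 µL per well, and read OD600 at the start and after 18 to 24 hours at 37 °C. Run everything with and without about 1,000 U/mL catalase. Include sterile blanks for each extract, growth controls in both arms, and about 0.01% hydrogen peroxide or a known inhibitory dose to prove the catalase works. Repeat with three separately cast batches.

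A similar MIC for film and benchmark means activity survived, while a higher MIC with catalase suggests peroxide contributes. Expect chestnut to shift and manuka, which relies largely on methylglyoxal, to change little. Catalase may partly weaken methylglyoxal too, so if manuka does shift, test your syrup with matched methylglyoxal, with and without catalase, and credit peroxide only if manuka shifts further. If only chestnut loses activity on casting, suspect heat damage to glucose oxidase and keep mixing and drying below 40 °C.

If the extracts are too weak or cloudy, incubate film pieces directly in a small volume of inoculated broth and count colonies at 0, 6 and 24 hours. Plate some uninoculated film too, as neither honey nor alginate is sterile.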